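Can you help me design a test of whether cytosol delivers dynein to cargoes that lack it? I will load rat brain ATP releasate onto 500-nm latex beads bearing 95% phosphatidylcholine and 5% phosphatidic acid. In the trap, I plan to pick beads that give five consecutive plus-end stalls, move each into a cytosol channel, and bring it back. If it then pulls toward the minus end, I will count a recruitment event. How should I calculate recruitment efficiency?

Your starting classification matters most, because five plus-end stalls do not show that a bead lacks dynein. These beads usually keep one direction during a placement, and about half reverse after simply being released and returned. Your design would credit cytosol with dynein that was already aboard.

1. Wash the beads and screen them in motor-free buffer on a polarity-labeled microtubule.
2. After recording, lift each clear of the microtubule and coverslip, cut the trap briefly, and recapture it.
3. Return it to the same microtubule after a few seconds and record again. Exclude any bead that pulls toward the minus end.
4. The survivors may still have dynein, so try several more placements, counting placements as your trials.
5. Send half of the remaining beads through cytosol and half through buffer, with identical timing and equal numbers of placements afterward.

Calculate the fraction showing minus-end stalls in each group. Report the cytosol fraction minus the buffer fraction as the gain in dynein activity attributable to cytosol.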